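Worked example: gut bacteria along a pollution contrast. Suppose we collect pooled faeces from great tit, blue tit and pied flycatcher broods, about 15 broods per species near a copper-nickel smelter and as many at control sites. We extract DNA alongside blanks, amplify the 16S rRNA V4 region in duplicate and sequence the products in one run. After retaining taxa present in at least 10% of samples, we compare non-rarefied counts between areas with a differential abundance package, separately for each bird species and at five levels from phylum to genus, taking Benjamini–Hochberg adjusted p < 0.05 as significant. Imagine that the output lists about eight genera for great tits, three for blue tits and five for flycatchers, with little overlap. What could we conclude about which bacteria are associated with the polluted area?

I'll start with how much evidence sits behind each name. With about 30 broods per species, a 10% prevalence filter admits a genus found in just three samples. If roughly 150 genera survive, the strongest needs p near 0.0003 to pass alone, and a list of eight needs p below about 0.003. With 15 broods per area, that takes a difference of roughly 1.2 to 1.5 standard deviations. Many real effects would be missed, and a genus detected in one bird could easily fall short in another, so little overlap is expected even if the responses are shared.

Next I wonder how much of each list belongs to the software. Read depth can vary tenfold, and a genus at 0.01% gives about one read in 10,000 but ten in 100,000. Its zeros therefore partly reflect depth. Meanwhile, one dominant genus rising from 10% to 55% halves every other proportion. Packages handle these zeros and shifts differently, and a count model may call a large effect from two or three rich broods where a log-ratio or rank test finds nothing. Those differences can move p-values by orders of magnitude, while only a modest shift is needed to remove a borderline hit. With lists of three to eight, I would expect another reasonable package to replace many of the names or return almost none. Benjamini–Hochberg adjustment cannot repair a poorly fitting model, and agreement between nested taxonomic levels often just reuses the same reads.

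I would conclude only that these genera are candidates under this particular method. The output establishes neither a dependable set of pollution-associated bacteria nor species-specific responses. I would run several contrasting methods, such as ALDEx2, ANCOM-BC2 and DESeq2, report all their results, and emphasize genera with consistent effects across methods, broods and sites. To claim that the birds respond differently, I would test the area-by-species interaction directly.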